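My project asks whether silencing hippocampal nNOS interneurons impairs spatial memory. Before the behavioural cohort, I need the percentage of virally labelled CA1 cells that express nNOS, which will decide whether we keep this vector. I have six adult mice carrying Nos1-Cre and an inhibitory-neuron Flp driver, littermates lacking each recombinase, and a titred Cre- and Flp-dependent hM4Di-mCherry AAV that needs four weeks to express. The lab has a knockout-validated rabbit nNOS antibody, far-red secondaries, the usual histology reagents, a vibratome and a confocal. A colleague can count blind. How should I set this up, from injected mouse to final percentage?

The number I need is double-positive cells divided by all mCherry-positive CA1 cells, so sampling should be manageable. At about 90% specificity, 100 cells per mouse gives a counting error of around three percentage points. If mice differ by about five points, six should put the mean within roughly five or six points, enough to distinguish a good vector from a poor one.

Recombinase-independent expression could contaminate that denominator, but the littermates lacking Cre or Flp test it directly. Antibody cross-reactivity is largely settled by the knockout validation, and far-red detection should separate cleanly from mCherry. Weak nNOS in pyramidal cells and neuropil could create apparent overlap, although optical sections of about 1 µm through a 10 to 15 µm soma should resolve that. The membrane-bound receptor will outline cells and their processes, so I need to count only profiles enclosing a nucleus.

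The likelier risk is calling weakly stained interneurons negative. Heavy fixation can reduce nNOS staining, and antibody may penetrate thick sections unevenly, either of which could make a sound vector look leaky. Could I distinguish a poor vector from poor detection using one fixation? I could not, so fixation needs testing before any cutoff means much. The useful range had to be discovered by trial, since no principle supplies it. Standard 4% paraformaldehyde can leave around half of the otherwise detectable cells unstained, whereas brief 1% tends to reveal them. That rests on little evidence and may vary by antibody.

I will inject all mice at the behavioural dose and wait four weeks. After decapitation under deep anaesthesia, I will immerse one hippocampal block per mouse in cold 1% and the opposite, equally injected block in 4%. Two hours is my starting guess, to be checked for morphology and mCherry in the first animal. Agarose-embedded 50 µm sections from both will be stained together with rabbit anti-nNOS and far-red secondary. My colleague will score mCherry somata blind in thin confocal planes. I will judge the vector on each mouse's double-positive percentage after light fixation, treated as a lower bound, together with the littermates.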